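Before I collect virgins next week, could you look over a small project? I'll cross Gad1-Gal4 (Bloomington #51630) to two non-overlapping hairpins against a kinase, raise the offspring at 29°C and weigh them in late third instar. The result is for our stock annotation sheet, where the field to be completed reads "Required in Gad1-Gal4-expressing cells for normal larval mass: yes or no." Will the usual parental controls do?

Yes, they will. Extra mapping is needed when a larval size phenotype is called GABAergic, or assumed to arise in the same cells as a VGAT-Gal4 phenotype. Both drivers overlap GABA staining incompletely at this stage, and only VGAT-Gal4 takes in the insulin-producing cells. Your sheet names the cells by their driver and claims nothing about their transmitter or identity, so ordinary knockdown answers it.

1. Set up both hairpin crosses, plus driver-only and hairpin-only controls in matched backgrounds.
2. Seed several vials per genotype at equal density on the same food, and keep them together at 29°C.
3. Confirm that each hairpin depletes the kinase.
4. Pick larvae at the same developmental stage, sort them by sex, then wash, dry and weigh them blind to genotype.
5. Compare each knockdown with both parental controls within each sex, using the vial as your replicate.

If both hairpins shift mass in the same direction relative to their controls, enter "yes", along with the sex, temperature and size of the effect.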